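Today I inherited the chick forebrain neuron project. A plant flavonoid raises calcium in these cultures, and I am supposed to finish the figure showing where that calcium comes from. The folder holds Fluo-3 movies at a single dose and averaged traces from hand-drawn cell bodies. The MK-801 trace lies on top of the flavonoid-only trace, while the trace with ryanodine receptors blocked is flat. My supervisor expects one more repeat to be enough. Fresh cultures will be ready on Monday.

What would another identical repeat tell me? It would confirm that the somatic rise needs stores. It could not exclude NMDA receptor influx, because my two apparently independent clues come from one compartment. Cell bodies have abundant stores, whereas the receptors lie largely out on dendrites that nobody outlined.

So I will first reopen the movies and see whether processes are in focus. On Monday I will make sure they are. I will fix segmentation rules on baseline frames for somata, neurites and their combined area, keeping the dim neurites apart so they are not swamped. An NMDA application must show up in all three. For each, I want background-corrected (F − F₀)/F₀, with F₀ the resting signal, at roughly one minute and again at five, when block may be plainer.

One dose is also too few, as somata might reveal an MK-801 effect only higher up. I will take vehicle and three doses through four arms: nothing added, 0.5 µM MK-801 checked against glutamate, 200 µM ryanodine with 2.5 µM bastadin 12, and the combination.

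Could I stop there? No, the dendritic explanation is only likely, and I cannot assume it applies to chick cells. I need to measure entry itself. Parallel wells will get ⁴⁵Ca and flavonoid for ten minutes, followed by an ice-cold calcium-free wash containing 2 mM EGTA, lysis and counting.

MK-801 by itself might cut resting uptake by about half, so I will compute block as 1 − (flavonoid with blocker − blocker alone)/(flavonoid − vehicle). Counts and brightness are different quantities, which rules out a pie chart of sources.

Should MK-801 remove the extra uptake, I will report receptor involvement, possibly indirect. Should that uptake withstand store blockade, release probably isn't its trigger. For now, my legend will leave NMDA receptor involvement unresolved.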